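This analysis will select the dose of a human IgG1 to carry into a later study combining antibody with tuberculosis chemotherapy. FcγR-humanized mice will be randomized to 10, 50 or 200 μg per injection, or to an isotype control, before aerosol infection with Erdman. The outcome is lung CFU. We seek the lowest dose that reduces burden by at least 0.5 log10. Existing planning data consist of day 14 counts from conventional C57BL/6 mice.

Lung burdens in untreated FcγR-humanized mice can lag behind wild-type burdens at two weeks and become comparable by four. An endpoint copied from the planning data could therefore flatten the dose response and lead us to select the wrong dose.

The primary endpoint will be day 21, with intraperitoneal injections on days −1 and 10 to sustain exposure. This precedes the rise in anti-human IgG anticipated at weeks four to five. Paired sera will be tested for that response.

Because support for this date is limited, an untreated pilot will compare both strains from one aerosol run on days 14, 21 and 28, with eight mice per strain and date. We will revise the endpoint if another date is the earliest with humanized burdens near wild-type levels and well above detection. Group size will be 16 × (SD/0.5)², rounded up, using the humanized log10 SD.

A Tobit model will estimate each dose's reduction, with undetectable counts left-censored. We will advance the lowest dose whose estimate reaches 0.5 log10 and whose confidence interval excludes zero. If controls are too low to reveal that reduction, selection will be deferred.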